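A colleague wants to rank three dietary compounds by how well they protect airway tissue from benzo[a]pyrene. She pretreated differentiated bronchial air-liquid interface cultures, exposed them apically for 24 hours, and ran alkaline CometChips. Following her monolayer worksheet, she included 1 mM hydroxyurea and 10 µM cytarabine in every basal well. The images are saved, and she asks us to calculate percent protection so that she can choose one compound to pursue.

A ranking calculated now could pick the wrong compound. Her inhibitors reveal adducts by stalling excision repair, but at monolayer strength they also damage differentiated controls. That can shrink the benzo[a]pyrene response, the denominator of every protection estimate, and magnify noise.

She should inspect her vehicle wells, then pilot lower concentrations around 0.25 mM hydroxyurea and 2.5 µM cytarabine. Zero, half, double and quadruple that mixture complete the series. Each needs vehicle and a challenge of about 0.57 µg/cm², since much less may leave no signal to protect against. An acceptable mixture reveals the challenge without cytotoxicity or controls exceeding 20–30% tail DNA. The starting values have limited support, which makes this pilot necessary.

She can then repeat the screen and calculate protection as 100 × (1 − increase with compound/increase without compound), measuring each increase over its matching control without benzo[a]pyrene. Lactate dehydrogenase release and barrier resistance will flag toxicity. Any winner needs follow-up, because blocking repair incision would also shorten tails.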